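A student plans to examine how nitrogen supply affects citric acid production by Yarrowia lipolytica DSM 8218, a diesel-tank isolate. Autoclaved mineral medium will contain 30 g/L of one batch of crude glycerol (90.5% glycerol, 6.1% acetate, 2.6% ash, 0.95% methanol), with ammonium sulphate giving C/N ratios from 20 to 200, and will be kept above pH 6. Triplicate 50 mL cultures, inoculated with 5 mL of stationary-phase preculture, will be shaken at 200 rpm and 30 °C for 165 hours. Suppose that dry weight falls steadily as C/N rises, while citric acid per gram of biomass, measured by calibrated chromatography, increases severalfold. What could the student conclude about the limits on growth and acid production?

Let's follow the carbon. We start with about 27 g/L glycerol, 1.8 g/L acetate, 0.8 g/L ash and 0.3 g/L methanol. Could the impurities limit growth? The methanol and salts are far too dilute, and above pH 6 acetate is mostly ionised and serves as food. Every flask also gets the same amounts, so they can hardly create this trend.

Inside the cells, carbon becomes biomass, carbon dioxide, lipid, polyols or acids. Stored lipid inflates dry weight at high C/N, which works against the observed fall. Nitrogen carried in with the inoculum likewise compresses the differences.

Secreted citrate stays in the supernatant for chromatography, provided we control pH with a soluble base, since calcium could leave some in the pellet. Cells that exhaust their glycerol may consume citrate before 165 hours, exaggerating the contrast, so residual glycerol is worth measuring. Finally, we divide by a shrinking dry weight, so we should report titre too.

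We can conclude that nitrogen limits growth as C/N rises and that nitrogen limitation favours citrate accumulation per gram of biomass, as expected for Yarrowia. Impurity inhibition doesn't explain the pattern. The best ratio for total production must be read from the titres, because less biomass can offset greater output per gram.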